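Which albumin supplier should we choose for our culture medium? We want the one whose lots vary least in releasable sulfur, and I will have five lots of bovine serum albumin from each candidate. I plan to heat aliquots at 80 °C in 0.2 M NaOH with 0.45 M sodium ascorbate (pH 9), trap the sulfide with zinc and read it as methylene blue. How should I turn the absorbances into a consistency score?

Best answer: Drop the ascorbate before scoring anything. It sharply reduces sulfide recovery from albumin in that digest, so you risk ranking suppliers on assay noise. Hot alkali frees the sulfide without a reductant. The reason for the loss is unsettled, but omission avoids it regardless.

Use about 0.2 M trisodium phosphate, which gives less scatter than NaOH, in capped tubes at 95 °C for 45 minutes. Add zinc acetate before heating, or expect to lose roughly four-fifths of the signal. Then rank suppliers by the between-lot coefficient of variation in sulfide per milligram.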